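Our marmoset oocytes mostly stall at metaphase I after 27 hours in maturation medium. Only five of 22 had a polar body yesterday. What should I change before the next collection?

My best bet is that many of your oocytes come from follicles too small to support full maturation. Next time, culture those from follicles above about 1 mm separately, favouring complexes with several intact cumulus layers. If donors are unprimed, discuss priming with your vet. A common schedule is 25 IU FSH daily for nine days, then 75 IU hCG about 18 hours before collection.

They may also just be slow. Recheck at 30 and 36 hours, and if many more have polar bodies, delay stripping and insemination accordingly.

If even the best oocytes stall, suspect cooling or the medium. Collect in HEPES-buffered medium at 37°C, since the spindle is cold sensitive, and measure the temperature in a dummy drop. Equilibrate maturation dishes overnight, confirm a pH of 7.2 to 7.4 and use fresh hormone aliquots. A good fallback is porcine oocyte medium with 5% FBS, FSH and hCG.

If you still have yesterday's oocytes, stain for DNA and tubulin, because degenerated polar bodies are easily missed and true metaphase I will show bivalents. Disorganised spindles suggest handling damage, although ageing also causes them. With so few oocytes, record donor and follicle size for each, and split any medium comparison within a donor.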